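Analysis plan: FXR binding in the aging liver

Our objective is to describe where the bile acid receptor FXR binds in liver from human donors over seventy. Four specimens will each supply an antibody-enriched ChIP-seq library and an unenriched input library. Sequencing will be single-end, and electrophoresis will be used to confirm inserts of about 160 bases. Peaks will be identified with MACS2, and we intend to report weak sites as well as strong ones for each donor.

The central decision is whether to accept the peaks that appear only when input is used. Although input is meant to remove false calls, it gives roughly eight times more MACS2 peaks than no control in one human liver FXR dataset at a false discovery cutoff of 0.05. It is not established that deep, well-matched inputs avoid this, so every donor will be assessed.

First, we will fix fragment length with `--nomodel --extsize 160`. A severe automatic underestimate yields around six times more peaks in mouse liver FXR data with a nonspecific antibody control, and supplying the length avoids relying on that estimate.

Second, each ChIP library will be called at `-q 0.05` with its input and again without it. Both runs will use the same effective genome size and other settings, so that differences can be attributed to the control. Blacklisted regions, which are recurrent sources of artifacts, will be removed from both.

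Third, peaks will be classified by position as shared, added by input or removed by input. A fall in the total will not be taken to mean that nothing was added. Donors with few additions will keep the input-controlled list.

Fourth, where additions are numerous, we will examine input depth and calculate the proportion of added peaks containing the FXR binding motif. Random regions matched for length and GC content will be scanned identically. We will not rely on height, since the caller selects high counts even from noise. Removed peaks will also be viewed, and those with a corresponding input pileup will be marked as artifacts.

If the additions clearly exceed the random regions in motif content, the input-controlled list will stand. If they are mainly motif-poor and barely above their surroundings, we will first try a better control or the no-control list with input pileups screened out. We will report the replacement when it retains established targets, including NR0B2 and ABCB11, and does better under the same examination.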